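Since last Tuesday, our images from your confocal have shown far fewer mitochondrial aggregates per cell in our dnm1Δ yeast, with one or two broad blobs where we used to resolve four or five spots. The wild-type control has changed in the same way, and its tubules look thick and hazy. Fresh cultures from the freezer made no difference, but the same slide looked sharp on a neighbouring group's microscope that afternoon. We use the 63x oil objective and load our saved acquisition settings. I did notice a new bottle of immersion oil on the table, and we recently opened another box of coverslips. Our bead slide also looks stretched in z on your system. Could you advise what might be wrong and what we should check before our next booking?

The likeliest cause is the new immersion oil, either the wrong type or mixed with residue of the old one. A refractive index mismatch causes spherical aberration, which stretches beads in z and merges nearby spots. Your bead result and the sharp images on the other microscope point to our optics, and largely clear your cells and coverslips.

Please ask us for a short slot before your booking so that we can work through these checks, imaging the beads after each change.

1. Check that the bottle is the specified oil, normally with a refractive index of 1.518 at 23 °C, rather than silicone, glycerol or oil for 37 °C. Clean the objective and slide with lens tissue and approved cleaner, then apply known good oil without bubbles. Borrowing your neighbours' oil, if it is the right type, is the quickest test.
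2. Check the correction collar, if the objective has one, since saved settings won't restore a manual collar. Set it for 0.17 mm and the working temperature, then adjust for the sharpest beads. Also remove any DIC prism and make sure the slide sits flat.
3. Confirm that the pinhole actually reads 1 Airy unit after loading your settings, and compare the zoom and z-step with the metadata from a good older image.
4. If the blur persists, we should inspect the front lens for damage or oil ingress and try another oil objective. A sharp image would implicate the 63x, while blur with both would suggest an alignment problem needing service.

With subresolution green beads and a 1.4 NA lens, expect widths at half maximum of roughly 0.2 to 0.25 µm laterally and 0.5 to 0.7 µm axially, so some elongation is normal. Do confirm that the new coverslips are No. 1.5 too.

Set aside aggregate counts collected since last Tuesday, as deconvolution won't reliably rescue them. If you use the neighbouring microscope meanwhile, image both strains there.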